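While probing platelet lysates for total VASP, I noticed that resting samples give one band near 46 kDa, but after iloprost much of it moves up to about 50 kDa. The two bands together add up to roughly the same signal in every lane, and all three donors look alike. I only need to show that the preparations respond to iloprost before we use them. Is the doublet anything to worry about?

No, the doublet is exactly what responsive platelets should give you. Iloprost raises cAMP and activates PKA, which phosphorylates VASP at Ser157, and that slows its migration from about 46 to 50 kDa. The constant sum fits the same pool of protein moving between the two forms, and three matching donors is reassuring.

You can use the shift itself as your check, with no need for a phosphospecific antibody. Run resting and iloprost-treated samples side by side for each preparation, keeping dose and time fixed, and report the upper band as a fraction of both bands from an unsaturated exposure. Your three donors give you a starting range for accepting later preparations.

If you use PGI2 or PGE1 during washing and ever see a strong upper band in a resting sample, let the platelets rest for 30 to 60 minutes and retest. Your current preparations pass.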